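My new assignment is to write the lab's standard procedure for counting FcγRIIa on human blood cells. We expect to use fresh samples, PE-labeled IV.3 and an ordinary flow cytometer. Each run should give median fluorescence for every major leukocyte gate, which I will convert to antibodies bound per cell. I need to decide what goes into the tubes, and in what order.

I will put unlabeled 2B6 N297Q in at 10 µg/mL, after Fc block and before saturating IV.3. At the dose needed for counting, IV.3 stains FcγRIIb on B cells, so any gate with FcγRIIb could be credited with too much FcγRIIa. The 2B6 blocks that B-cell staining well. Subtracting a no-IV.3 background would miss it, and cutting the dose would sacrifice true signal.

Not every lab sees the same thing, so I will split our first samples and stain them with and without the blocker. Meanwhile, I am writing it in as a routine step.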